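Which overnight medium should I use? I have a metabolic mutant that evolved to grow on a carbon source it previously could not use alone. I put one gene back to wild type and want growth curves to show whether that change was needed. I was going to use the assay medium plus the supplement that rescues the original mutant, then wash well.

Keep the supplement, but replace the assay substrate with one that enters the same side of the metabolic block by another route. Otherwise, your overnight rewards new mutants that use the assay substrate. They survive washing, and their growth can make a needed mutation look optional. This matters most when many mutations can restore the trait.

No substitute is guaranteed, so compare a few for the least escape, checking that both strains grow and the parent keeps its phenotype. Follow independent starters separately, and resequence the whole gene in any revertant that grows.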